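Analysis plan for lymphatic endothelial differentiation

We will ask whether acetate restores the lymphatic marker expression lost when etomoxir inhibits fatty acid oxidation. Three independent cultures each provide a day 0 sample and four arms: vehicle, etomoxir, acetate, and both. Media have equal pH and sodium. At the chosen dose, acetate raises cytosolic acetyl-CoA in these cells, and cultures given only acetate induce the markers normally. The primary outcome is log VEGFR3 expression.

We will use a standard rescue analysis. That approach becomes misleading when the supplement itself suppresses the outcome, as 5 mM acetate or citrate can in airway differentiation. Such cases need a lower dose and a separate test of whether restricting cytosolic acetyl-CoA reproduces the defect. Here acetate spares differentiation and reaches the intended pool, so neither addition is required.

The analyst will confirm induction over day 0 and estimate mean log expression for vehicle (V), etomoxir (I), and the combination (B), treating culture as a block. The fraction rescued will be (B − I)/(V − I), reported with its confidence interval and the individual culture values. Because responses to acetate differ among laboratories, the acetate-only arm will be plotted alongside, and anyone reusing this plan should check it in their own cells.

Clear recovery will support a contribution from acetyl-CoA shortage. A precise estimate near zero will weigh against a cytosolic shortage, and an imprecise estimate will be called inconclusive. We will draw no conclusion about the mitochondrial pool.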